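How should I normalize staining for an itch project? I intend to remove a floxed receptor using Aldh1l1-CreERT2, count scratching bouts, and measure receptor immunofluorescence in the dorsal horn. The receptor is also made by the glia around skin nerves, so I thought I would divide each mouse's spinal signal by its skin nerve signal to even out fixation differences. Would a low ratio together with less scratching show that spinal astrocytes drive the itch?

The glia around your skin nerves make the receptor, which means your denominator could fall along with your numerator. Aldh1l1-CreERT2 can lower a floxed gene's protein in peripheral nerves. This is known for Cav2 in tumor-bearing tongue with Cyagen line C001288, and recombination in Schwann cells is the likely explanation, though indirect effects could contribute. Your protein and tissue are different, so check them before assuming either loss or sparing.

If both sites dim, the ratio could hide a good knockout. More seriously, a change in scratching could originate in the skin. I would proceed this way.

1. Give identical tamoxifen to Cre-positive mice and Cre-negative floxed littermates. Fix, stain and image them side by side, and use the Cre-negative animals as the reference for each tissue.

2. Take skin that has not been challenged or scratched, and stain it for the receptor, a Schwann cell marker and an axonal marker.

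3. Trace the nerves using those markers with the receptor channel hidden, so that bundles without receptor are still included.

4. Measure background-subtracted receptor intensity within the glial area, and calculate one average per mouse. Examine the axonal signal separately. A partial drop matters, since protein takes time to turn over and glial deletion does not directly remove receptor from other cells.

5. Treat Schwann cells as targeted if the loss is confined to them. If staining is unchanged or axonal signal falls too, confirm induction in brain and score a Cre reporter in SOX10-positive cells, or run deleted-allele PCR on nerve.

Even spared skin nerves would leave ganglionic glia and other Aldh1l1-expressing tissues, such as liver, as possible contributors. A local manipulation of spinal astrocytes is worth trying to narrow that down. For the present experiment, drop the ratio and attribute any change in scratching to receptor deletion in Aldh1l1-expressing cells collectively.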